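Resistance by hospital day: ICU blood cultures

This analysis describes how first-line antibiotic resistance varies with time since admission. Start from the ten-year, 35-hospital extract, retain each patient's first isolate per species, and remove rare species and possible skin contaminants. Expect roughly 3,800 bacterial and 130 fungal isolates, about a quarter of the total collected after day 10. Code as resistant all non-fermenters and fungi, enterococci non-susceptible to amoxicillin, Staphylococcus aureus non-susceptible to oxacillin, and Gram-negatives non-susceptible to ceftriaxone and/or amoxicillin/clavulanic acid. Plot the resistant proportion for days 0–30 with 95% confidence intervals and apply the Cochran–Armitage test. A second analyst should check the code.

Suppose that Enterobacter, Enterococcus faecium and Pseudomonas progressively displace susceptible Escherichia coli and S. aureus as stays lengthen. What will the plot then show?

The plot will show the resistant proportion rising with hospital day, and the Cochran–Armitage test should support an upward trend. Confidence intervals will widen at later days as isolates become fewer.

The rise follows from the species involved. Enterobacter is intrinsically resistant to amoxicillin/clavulanic acid, most E. faecium are resistant to amoxicillin, and Pseudomonas is coded as resistant because it is a non-fermenter. Nearly every replacement therefore exchanges a susceptible isolate for a resistant one.

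Could counting all fungi as resistant create the rise, if they cluster late? They make up only about 3% of the collection. Even if all 130 fell among the roughly 980 isolates obtained after day 10, they would lift an illustrative late resistance of 50% to about 57%, and a realistic spread would add less. They could steepen the curve modestly, but the bacterial shift produces a rise without them.

The later a bloodstream isolate is obtained, the less likely first-line antibiotics are to cover it, even if susceptibility within each species stays constant.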